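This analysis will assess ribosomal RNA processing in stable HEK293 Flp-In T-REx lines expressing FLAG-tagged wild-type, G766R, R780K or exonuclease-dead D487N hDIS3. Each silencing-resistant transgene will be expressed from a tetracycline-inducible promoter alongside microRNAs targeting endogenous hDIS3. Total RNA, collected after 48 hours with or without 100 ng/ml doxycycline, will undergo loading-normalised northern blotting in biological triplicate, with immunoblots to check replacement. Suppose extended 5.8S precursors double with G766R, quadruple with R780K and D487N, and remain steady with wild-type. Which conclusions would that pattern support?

Extended 5.8S species are intermediates whose 3′ ends are trimmed by the nuclear exosome, so their accumulation indicates slower processing or clearance. Each induced culture will first be compared with its untreated counterpart, and those ratios will then be compared across lines.

Doxycycline, microRNA expression or the FLAG tag could in principle disturb processing, but the wild-type line shares all three. Its steady precursor level would show that the replacement procedure is tolerated and that the tagged protein functions. D487N provides the benchmark for loss of exonuclease activity. The immunoblots will establish whether depletion and transgene expression are comparable, which matters chiefly for ranking the variants, and the biological replicates will give the uncertainty on the twofold and fourfold changes.

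These values describe steady-state precursor abundance and will not be converted into percentages of residual enzyme activity. Likewise, a match to D487N will be read as an equally strong defect in this assay, since accumulation need not scale linearly with catalytic loss.

With comparable replacement and consistent replicates, the pattern would support the conclusion that normal processing of 5.8S precursors depends on hDIS3 exonuclease activity and that both G766R and R780K impair this function in cells. R780K would be classed as a severe defect, comparable to the exonuclease-dead control, and G766R as a milder, partial loss of function.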